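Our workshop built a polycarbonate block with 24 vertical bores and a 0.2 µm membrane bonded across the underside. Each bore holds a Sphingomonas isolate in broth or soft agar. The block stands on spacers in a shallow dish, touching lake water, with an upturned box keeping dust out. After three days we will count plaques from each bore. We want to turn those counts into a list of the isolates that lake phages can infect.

Taken as they come, the counts could mistake failed cultures for isolates without phages. To see why, follow the liquid and the phages separately.

A bore's final volume is V = V0 − E − D + U, where V0 is the starting volume, E is evaporation, D is drainage and U is uptake from the dish. Contact with water does not guarantee that U equals E + D. Vented bores can therefore shrink, with reduced broth titres and no recovery from agar.

Diffusive phage entry is proportional to C(dish) − C(bore), the concentration difference across the membrane. It continues when E is zero.

Closing the top thus curbs liquid loss while preserving entry, and restricted air still allows enrichment. Stick adhesive PCR film tightly around every bore, avoiding pressure on the membrane, and incubate in a lidded dish wrapped with Parafilm.

It is unknown whether E or D dominates, and this block needs its own check. Spike the dish with a known phage at 10^6 PFU/mL. Look for V close to V0, with C(bore)/C(dish) near one without bacteria and much greater with a susceptible host.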